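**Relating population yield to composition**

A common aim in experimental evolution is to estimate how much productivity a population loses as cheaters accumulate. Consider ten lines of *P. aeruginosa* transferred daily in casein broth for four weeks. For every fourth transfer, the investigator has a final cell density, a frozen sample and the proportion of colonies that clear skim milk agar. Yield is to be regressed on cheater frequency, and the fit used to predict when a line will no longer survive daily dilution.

Halo counts arise chiefly from the endoprotease LasB, but yield also depends on a secreted aminopeptidase. Mutants in rpoS supply the first enzyme and exploit others for the second. They can approach a quarter of a population while being scored as cooperators, which distorts both the slope and the predicted threshold.

Before fitting, rescore the archive at 37°C beside wild-type, lasR and rpoS controls. Patch each colony onto milk agar (18 hours), M9 with 0.1% adenosine as sole carbon source (48 hours), and ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, or NAG (24 hours). Treat weak growth as failure.

The correct predictor is the fraction that either clears milk but fails on NAG, or fails on both milk and adenosine. Tabulate adenosine-only failures separately and repeat other patterns.

NAG is a proxy with limited validation, so verify every class, including apparent cooperators. Sequence rpoS, lasR and psdR in representatives, and test whether they grow poorly alone on casein yet gain on a psdR-matched cooperator from 1:99. Then fit the regression.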